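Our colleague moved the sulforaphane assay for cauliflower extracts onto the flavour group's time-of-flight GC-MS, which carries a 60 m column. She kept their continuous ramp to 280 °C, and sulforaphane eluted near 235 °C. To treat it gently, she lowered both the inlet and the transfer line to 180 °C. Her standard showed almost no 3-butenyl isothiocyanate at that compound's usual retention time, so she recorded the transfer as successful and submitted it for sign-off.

A peak at that retention time comes from product already present when the separation begins, so it reports on the inlet. Sulforaphane then spends minutes in this long, hot column, where further breakdown releases product at every point along the way. That material arrives as a broad hump just before sulforaphane, where she did not look.

I would withhold sign-off until she plots m/z 113 over the full run and examines the spectrum of any raised stretch. She should then pause the oven at 150 °C until sulforaphane is entirely out, expecting a considerably longer wait than the 14 minutes suited to a 30 m column.

The extra cooling is unnecessary. She can run the inlet at 225 °C with a 20:1 split and return the transfer line to 250–290 °C.

With no hump left, the product should make up under 1% of the two compounds' combined area. Column losses are not well quantified, so she should also compare the old and new programs by their response relative to an internal standard.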